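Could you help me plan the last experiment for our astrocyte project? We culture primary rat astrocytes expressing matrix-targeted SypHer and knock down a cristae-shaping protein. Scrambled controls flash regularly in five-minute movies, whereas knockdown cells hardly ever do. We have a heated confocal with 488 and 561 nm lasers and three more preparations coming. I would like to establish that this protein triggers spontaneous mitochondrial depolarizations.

Your knockdown could be depolarizing as often as ever. A flash is the pH response to a voltage drop, and that response can fail independently, so build the experiment around voltage.

1. Add TMRM, trying 4–20 nM as a starting range. Acquire both colours together at 37°C, at one frame per second or faster.
2. Mark sudden, reversible TMRM losses beyond baseline noise without consulting SypHer. Count synchronous regions once, then use SypHer to exclude focus shifts.
3. Score each drop as coupled if SypHer rises above noise there within about one frame of onset.
4. Report each cell's drops per minute and coupled fraction, gathering roughly 60–200 drops per condition over your three preparations.
5. Repeat with a knockdown-resistant rescue construct, accepting that recovery may be partial.

Fewer drops would support your trigger hypothesis. A normal rate with fewer coupled drops would implicate the pH response.

Results from other labs are mixed, and astrocytes may differ. Check first that controls reach about 90% coupling and that both groups are healthy, with adequate signal from each probe.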